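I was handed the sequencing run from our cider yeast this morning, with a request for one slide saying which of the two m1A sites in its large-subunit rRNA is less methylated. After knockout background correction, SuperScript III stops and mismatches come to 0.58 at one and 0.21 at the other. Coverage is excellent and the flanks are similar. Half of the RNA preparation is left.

I can't rank these. Each number is occupancy times detection probability, because correctly copied m1A is invisible. Similar flanks don't guarantee similar detection, and matching oligos might not behave like rRNA. Assuming unbiased cDNA recovery, my slide can only say 58–100% and 21–100%.

The evidence is too slim to borrow a correction, so I'll isolate a fragment around each site from the leftover RNA and request nucleoside LC-MS with an isotope-labelled internal standard. Multiplying m1A/A by each fragment's adenosine count gives occupancies I can compare, allowing about 10% error.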